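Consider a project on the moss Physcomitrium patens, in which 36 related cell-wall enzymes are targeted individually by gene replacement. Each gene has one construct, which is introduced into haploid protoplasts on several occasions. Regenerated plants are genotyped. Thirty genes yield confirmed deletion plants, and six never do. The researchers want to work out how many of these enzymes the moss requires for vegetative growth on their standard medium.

There are two routes to an empty result. The deletion may be lethal, or the procedure may fail to deliver a viable mutant that could have existed.

Let b be the probability that a dispensable gene has an unworkable construct or locus. Otherwise, let each attempt fail by chance with probability q. After n independent attempts, the failure rate among dispensable genes is

f = b + (1 − b)qⁿ.

Repetition shrinks the second term but leaves b untouched. This is why persistence cannot establish lethality.

Now let a fraction p of genes be essential, and assume these always fail. Dispensable failures make up a further fraction (1 − p)f, so

P(essential | failure) = p/[p + (1 − p)f].

Most failures are dispensable whenever (1 − p)f exceeds p, which happens easily when family members substitute for one another. For illustration, f = 1/6 gives about 25% at p = 0.05, against 80% at p = 0.4. The true rate for these constructs is unknown. The procedure follows from this.

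First, estimate f by applying the same protocol to known dispensable genes, remembering that a small set gives a loose estimate. Multiply it by the number screened. Our illustrative rate predicts six failures among 36 without any essential genes.

Second, record all six as "Undetermined (no deletion recovered)".

Third, seek evidence that does not depend on those constructs. An earlier verified knockout qualifies. Predictions and knockdowns have their own errors and should be listed apart.

Fourth, test the remainder by inducible excision of the catalytic region. Verify the DNA change and, where detectable, protein loss, then compare growth with mock-induced tissue over several doublings.

Fifth, assign "Essential" only when verified loss stops proliferation, preferably in independent lines. Assign "Dispensable in culture" when growth continues, stating the evidence and reporting any slowing separately.

Finally, omit untested failures from the essential count. The labels apply to single deletions during vegetative growth on this medium.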